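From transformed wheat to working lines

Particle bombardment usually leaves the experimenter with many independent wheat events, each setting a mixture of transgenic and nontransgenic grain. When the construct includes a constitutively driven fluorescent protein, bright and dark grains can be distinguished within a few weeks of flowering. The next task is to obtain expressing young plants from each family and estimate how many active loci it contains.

Most workers begin by counting fluorescent endosperms and treating each as a future expressing plant. This overestimates the yield, because tissues that share an insert need not both express it. Allow for a deficit of about a tenth, spread very unevenly: it is negligible in many families and complete in a few. Families with Mendelian endosperm ratios are not exempt. The cause is unproven, and the rate may differ with cultivar, promoter and grain maturity.

Agreement must therefore be measured event by event. Score a sample of grains, both bright and dark, germinate their embryos in numbered positions, and score again after a few days. Among grains with bright endosperm, find the proportion that gave bright seedlings. Multiply your stock of bright grains by this proportion to forecast the yield.

To count expressing loci, test each tissue separately against 1:1, 3:1 and 15:1, rejecting any ratio with chi-square above 3.84. Sometimes none fits. Carry several events forward, select finally on the seedlings themselves, and use PCR to learn whether dark ones are silent carriers.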